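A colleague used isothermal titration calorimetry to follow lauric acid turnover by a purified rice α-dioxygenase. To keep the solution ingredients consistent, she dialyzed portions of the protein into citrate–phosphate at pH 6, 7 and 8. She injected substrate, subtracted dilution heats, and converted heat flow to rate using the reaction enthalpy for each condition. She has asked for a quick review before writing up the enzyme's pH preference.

Most people would likewise choose one mixture for consistency. However, phosphate can depress α-dioxygenase turnover, possibly unevenly across pH, and enthalpy corrections cannot undo inhibition. She should repeat the series using 0.1 M acetate (pH 6), Tris–HCl (7–9) and glycine–NaOH (9–10) individually, recalibrating the enthalpy each time and initially avoiding sulfonate buffers. Evidence comes from only a handful of enzymes, so she should compare absolute rates wherever buffers share a pH. Her original curve stands only if the mixture matches the single buffers throughout.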